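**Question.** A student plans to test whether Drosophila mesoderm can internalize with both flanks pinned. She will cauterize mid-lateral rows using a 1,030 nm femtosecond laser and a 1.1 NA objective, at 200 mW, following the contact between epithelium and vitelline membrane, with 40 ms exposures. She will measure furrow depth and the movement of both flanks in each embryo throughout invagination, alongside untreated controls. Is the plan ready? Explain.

**Model answer.** The experiment relies on bonds formed before they are loaded. Such bonds mislead when they are too weak for the eventual force and their failure goes unseen. In this embryo, spots placed 2–5 μm inside the cells yield after initial resistance, and the ensuing invagination can make lateral movement seem unnecessary.

Her spots, however, lie where epithelium touches membrane. With this species, stage and optical setup, that placement gives anchors that last through invagination. Her measurements already follow both flanks, so an incidental tear would be visible.

The plan is ready as written. With both rows intact, she should see ventral cells constrict but fail to internalize, while the controls invaginate normally.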